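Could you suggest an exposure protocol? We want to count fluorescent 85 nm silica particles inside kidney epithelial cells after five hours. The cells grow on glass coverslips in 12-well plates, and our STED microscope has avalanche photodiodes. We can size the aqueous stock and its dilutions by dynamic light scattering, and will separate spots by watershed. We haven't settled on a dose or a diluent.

Your count will rest on each spot being one thing, although those things can stick together. Whenever a method cannot separate the members of a group, it reports too few individuals. Neuroscientists meet a statistical version when they cluster neural responses to count the variables encoded: similar clusters probably merge, and the tally falls short.

For you, clumped particles would make uptake look too low, and light scattering cannot exclude that, since it samples only the liquid. On lung epithelial cells, silica that looks well dispersed in serum-free medium can still form micrometre-sized agglomerates. These saturate the photodiodes and leave watershed no dips to cut along, so counting fails entirely. I would suspect the same of kidney cells.

Dilute the stock freshly into medium with 10% fetal bovine serum, whose proteins probably coat the particles and make them less sticky. Start near 50 µg/mL, with 1 mL per well. After five hours at 37 °C, wash twice and fix. Then judge dispersion by imaging one exposed coverslip. It should show discrete spots without large surface clumps, and if clumps remain, lower the dose.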